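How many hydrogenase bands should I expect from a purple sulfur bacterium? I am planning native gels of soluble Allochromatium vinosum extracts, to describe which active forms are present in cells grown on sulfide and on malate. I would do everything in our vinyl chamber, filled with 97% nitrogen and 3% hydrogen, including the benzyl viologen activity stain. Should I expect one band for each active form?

Don't count on it. Your gel will show the forms that stain under those conditions, which may be fewer than the forms present. In crude anoxic extracts of Synechocystis, a major Hox band of about 210 kDa is visible under 100% H2 yet invisible with benzyl viologen under 3.6% H2. Your enzymes may behave differently, so treat this as a risk to test.

Load one anoxic extract equally across a gel and divide it. Give two pieces 1 mM benzyl viologen for the same time, one in your chamber and one under 100% H2 in a sealed vessel flushed at a safely vented station. Photograph both. Let the chamber piece go on longer, then move it into pure hydrogen.

If the patterns match, your chamber is adequate for that extract and dye. Bands that catch up while waiting were simply slow. Bands that emerge only after the move needed the richer gas.

Do this for both growth conditions, add a piece with 1 mM methyl viologen under pure hydrogen, and count forms only after that.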